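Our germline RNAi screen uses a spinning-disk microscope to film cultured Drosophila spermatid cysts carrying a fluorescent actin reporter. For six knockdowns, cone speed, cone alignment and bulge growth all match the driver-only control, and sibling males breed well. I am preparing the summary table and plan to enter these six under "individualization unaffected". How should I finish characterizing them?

Enter them as unresolved for now. Your movies track actin, and cones can advance in formation while leaving spermatids unenclosed. Breeding requires only some cysts to succeed, so failure in around half could escape both tests. Few such cases are documented, and only ultrastructure will tell you whether yours are among them.

For all six, cross-section testes from several males aged two to four days for transmission electron microscopy, with matched controls. Choose central cysts with differentiated mitochondrial derivatives and a dark major derivative, because immature cysts share cytoplasm anyway. Let the controls show how often unfinished cysts slip through.

Give each cyst two scores. First, does each of its 64 spermatids have its own membrane? Second, has the cytoplasm gone, or do large fingers remain even around enclosed axonemes?

Report defective fractions per male, and write "unaffected" only when both match controls within a preset margin. Even 30 flawless cysts leave room for about 10% failure by the 3/n rule, and more if failures cluster by male.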